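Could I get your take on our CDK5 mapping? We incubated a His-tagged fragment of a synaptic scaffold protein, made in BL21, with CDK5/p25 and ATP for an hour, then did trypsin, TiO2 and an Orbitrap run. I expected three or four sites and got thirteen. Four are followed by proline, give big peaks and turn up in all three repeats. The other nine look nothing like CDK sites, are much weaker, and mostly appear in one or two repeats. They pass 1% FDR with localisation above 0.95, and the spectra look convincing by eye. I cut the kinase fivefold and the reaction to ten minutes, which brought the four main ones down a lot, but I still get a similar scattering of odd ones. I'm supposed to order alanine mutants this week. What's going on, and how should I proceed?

The four proline-directed sites look like your CDK5 sites, so order those as single mutants plus the quadruple. Hold off on the other nine, which don't seem to respond to the kinase.

My best bet is trace phosphorylation already on the fragment from E. coli, made visible by TiO2 enrichment. Such weak peptides get picked for fragmentation erratically, and FDR and localisation scores say nothing about what added the phosphate. Not every lab sees this background, so check it in your own prep. Less likely are column carryover or a contaminating kinase, although the latter should have dropped in the gentler reaction too.

Run the same batch of fragment with ATP but no kinase, without ATP, and in the full reaction, all through identical digestion, enrichment and MS. Do each in triplicate, since a single control can easily miss sporadic sites. Inject a blank first and the controls before the reactions. Compare extracted peak areas, including in your existing files, because a missing identification doesn't mean a missing peak.

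Sites present without ATP came with the protein. Ignore them unless CDK5 raises them, or pretreat with lambda phosphatase and repurify. Sites needing only ATP suggest a kinase in the substrate prep, which calls for another purification step, while peaks in the blank call for more column washes. If any rise reproducibly above the controls with kinase added, check that roscovitine blocks the rise before considering mutants.

Finally, test the quadruple by Phos-tag or radiolabelling. If substantial signal remains, try a chymotrypsin digest for sites that trypsin missed.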